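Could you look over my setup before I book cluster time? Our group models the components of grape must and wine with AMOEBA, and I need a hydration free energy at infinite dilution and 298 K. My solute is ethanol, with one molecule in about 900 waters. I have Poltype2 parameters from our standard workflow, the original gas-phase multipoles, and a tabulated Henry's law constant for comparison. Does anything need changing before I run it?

Your standard workflow is appropriate. The setting I considered is the reduction of hydroxyl oxygen quadrupoles to 0.7, or sometimes 0.6. It causes trouble in dilute glucose and its 1→4-linked oligomers, where weakened hydrogen bonding adds up over many hydroxyls and full quadrupoles are preferable. Your solute is ethanol, exactly the kind of small alcohol for which the reduction was tuned, so keep it.

1. Compare the final oxygen quadrupole with your gas-phase file to confirm that the usual factor was applied once.
2. Switch off the solute's electrostatics in water, followed by its van der Waals interactions with water. Separately, switch off its electrostatics in vacuum.
3. Subtract both aqueous switching free energies from the vacuum one to obtain the hydration free energy.
4. Run three independent replicates and report their spread, because bootstrap errors tend to be too small.
5. Convert your Henry's law constant to a free energy in the same standard state, and compare.

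You can book the time with the parameters you have.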